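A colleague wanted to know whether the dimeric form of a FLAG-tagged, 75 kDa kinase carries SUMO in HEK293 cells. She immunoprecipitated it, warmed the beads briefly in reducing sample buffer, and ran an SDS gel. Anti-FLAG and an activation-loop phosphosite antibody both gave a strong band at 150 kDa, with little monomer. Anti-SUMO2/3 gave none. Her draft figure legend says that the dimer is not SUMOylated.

The essential step is to convert the dimer to monomers by prolonged incubation in loading buffer, and then probe those monomers. An assembly that holds together in SDS can keep SUMO inaccessible even after transfer. This masking is selective, so the FLAG and activation-loop signals do not justify her legend. I recommend repeating the experiment as follows.

1. Immunoprecipitate with NEM present to protect SUMO conjugates, wash, and divide the beads into five equal portions.
2. Process one exactly as before to keep a dimer reference.
3. Suspend the other four in reducing 2× SDS loading buffer: 125 mM Tris-HCl at pH 6.8, 4% SDS, 20% glycerol, 200 mM DTT and bromophenol blue.
4. Heat them at 95°C for 5, 15, 30 and 60 minutes, respectively. These conditions are unvalidated. Should fragments or aggregates appear, lower the temperature and extend the time.
5. Blot for FLAG and adopt the mildest condition that gives almost complete conversion. The 75 kDa band must strengthen as the dimer weakens, or she may simply be losing protein.
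6. Run that sample next to the reference and a SUMO-positive control, and probe for FLAG and SUMO. Each SUMO adds roughly 15–20 kDa, putting singly modified kinase around 90–95 kDa.
7. Look for SUMO signal that emerges with dissociation and coincides with a FLAG band. If the reference already contains abundant modified monomer, isolate the dimer first and then dissociate it.
8. Verify the signal with SUMO protease or an acceptor-site mutant, bearing in mind that the mutant might not dimerize.

Masking rests on limited, qualitative evidence, and her kinase may really be unmodified. However, a negative means something only after successful dissociation with a visible positive control. A positive would not establish what fraction of subunits carries SUMO.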